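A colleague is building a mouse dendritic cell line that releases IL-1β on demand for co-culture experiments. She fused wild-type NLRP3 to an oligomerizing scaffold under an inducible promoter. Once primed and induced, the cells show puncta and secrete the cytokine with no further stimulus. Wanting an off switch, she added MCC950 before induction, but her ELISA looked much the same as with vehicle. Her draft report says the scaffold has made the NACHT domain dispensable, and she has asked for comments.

Most people would first open a fresh vial, raise the dose and add it earlier. That is unlikely to settle anything. MCC950 keeps NACHT in its closed conformation, and packing NLRP3 onto a scaffold appears to loosen that conformation. Good drug can then fail against an unmutated protein that still needs its NACHT domain. Her conclusion is premature, and I recommend the following work.

1. Complete the classification by pairing images with IL-1β measurements, with and without nigericin, in primed and induced cells. Puncta with trigger-free secretion make resistance plausible, whereas a membrane-anchored version needing nigericin should remain inhibitable.

2. Above all, try other mechanisms. Alongside 0.1–10 µM MCC950, run 0.5–2.5 µM oridonin and 0.1–0.5 µM RRx-001, both covalent. Include 1.5–6 µM CY-09, thought to target the ATP site, and 0.3–1.25 µM G5, which acts indirectly through deubiquitinases. Dose half an hour ahead of LPS and inducer, sample after about 11 hours, and plot 100 × treated/vehicle for each construct separately.

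3. Verify the MCC950 on wild-type NLRP3 with nigericin and on R258W without it. This mutant is constitutively active yet sensitive, so it tests her schedule too.

4. Put a trimerized pyrin domain through the same panel. It recruits ASC with no NACHT domain, so discard doses that suppress it, as they are affecting priming, survival or later steps.

5. Make a Walker A mutant of her fusion to prevent ATP binding.

If the alternative drugs work and the mutant is silent, she should report NACHT-dependent signaling that resists MCC950. She will also have candidate off switches. Her present explanation becomes reasonable only if every drug fails and ATP binding proves unnecessary.

The precedent is narrow, coming from engineered mouse macrophages, and the conformational explanation is an inference. These experiments will show whether her dendritic cells behave similarly.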